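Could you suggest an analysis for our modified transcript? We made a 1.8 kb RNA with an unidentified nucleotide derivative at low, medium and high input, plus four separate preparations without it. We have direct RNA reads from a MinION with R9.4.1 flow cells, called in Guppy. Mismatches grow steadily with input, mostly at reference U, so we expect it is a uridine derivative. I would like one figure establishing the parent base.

What catches my eye is a U signal from R9.4.1 with Guppy. That combination miscalls U most to begin with, and modified cytidine can also produce your pattern.

Build the figure from individual positions. Wherever coverage is good, take the high-input mismatch fraction and subtract the same position's mean across your four controls. Plot the base composition of the 90 highest-scoring sites beside the 90 lowest and the entire transcript. Whichever base stands out in the first group is your candidate. Support across templates is thin, so try a known modified cytidine on yours too.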